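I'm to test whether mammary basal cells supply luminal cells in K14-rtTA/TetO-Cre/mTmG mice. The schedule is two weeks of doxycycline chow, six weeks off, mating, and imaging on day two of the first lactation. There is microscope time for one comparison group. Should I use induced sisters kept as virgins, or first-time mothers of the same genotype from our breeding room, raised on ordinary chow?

The sisters would show where the label started. Yet the whole inference depends on a switch staying silent for weeks while the readout stores everything it does. Repression is seldom complete, and a cumulative readout can turn a trickle into a convincing signal.

I've read about this in yeast. A strain secreting protein from a methanol-inducible promoter can stain fully without methanol, probably because a little expression builds up on the membrane and saturates the stain.

My reporter is that membrane, since a moment of Cre leaves a cell and all its daughters green. If that moment occurs in a luminal cell, I'll credit it with a basal ancestor it never had.

The analogy can't tell me when to expect trouble, but there is qualitative evidence for this driver. It can label luminal cells during pregnancy without doxycycline, even though virgin labeling is strictly basal. The sisters would therefore reassure me falsely.

I'll take the never-induced mothers, also on day two. For each mouse I'll count luminal clones per amount of epithelium, then compare group means. Small clones go down as probable leak unless the induced group has more.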